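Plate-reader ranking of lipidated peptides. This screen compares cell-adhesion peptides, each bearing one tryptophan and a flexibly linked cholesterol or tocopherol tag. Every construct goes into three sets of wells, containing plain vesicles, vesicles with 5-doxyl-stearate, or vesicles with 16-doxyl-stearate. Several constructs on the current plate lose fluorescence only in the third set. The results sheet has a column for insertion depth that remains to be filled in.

1. Enter "not determined" for those constructs. The 16-doxyl label can probably swing up to a water-exposed tryptophan, while true insertion usually dims both doxyl sets. Ranking by the stronger quencher could list surface residues as the deepest.

2. Prepare acrylamide series with and without vesicles in a UV-compatible plate to assess shielding. Excite at 290 nm, subtract blanks and correct for acrylamide absorbance. Plot unquenched over quenched signal against concentration, and take the slope as Ksv.

3. Divide the vesicle slope by the buffer slope. Values around 0.6–1 suit an exposed residue. Include untagged peptides, because modest decreases occur without anchoring.

4. Scan emission in quencher-free wells, since a brighter, bluer band would support insertion.

5. Add a peptide dilution series against di-8-ANEPPS vesicles, because nonbinders also score as exposed. Binding shifts the ratio of 670 nm signals excited at 455 and 525 nm.

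6. Score accessible binders as "surface." Score "buried" only when a sharply reduced slope accompanies the spectral change.

7. Verify doxyl incorporation in each vesicle batch, as this interpretation has been examined in just one peptide family. Keep conventional depth analysis for constructs quenched by both probes and independently shown to insert.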